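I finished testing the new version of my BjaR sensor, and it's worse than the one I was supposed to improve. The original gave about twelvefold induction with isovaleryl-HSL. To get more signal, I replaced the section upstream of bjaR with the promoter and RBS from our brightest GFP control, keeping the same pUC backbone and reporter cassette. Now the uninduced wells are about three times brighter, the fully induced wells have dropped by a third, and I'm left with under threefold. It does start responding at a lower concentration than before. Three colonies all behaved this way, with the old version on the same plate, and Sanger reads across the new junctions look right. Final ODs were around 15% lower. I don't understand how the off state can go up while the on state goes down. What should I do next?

You're most likely making far too much BjaR. Excess receptor can activate the promoter without ligand and respond to lower doses, raising the off state and sensitivity together. Meanwhile, strong expression from pUC probably drains resources needed for the reporter, lowering the ceiling and your ODs. Three matching colonies make a stray mutation unlikely.

1. Cut BjaR translation about a hundredfold, which can both lower background and raise induced signal. Keep the new promoter and try four to six RBS variants centered on B0033 (nominally 1% of B0034), including a weaker one with an inefficient start codon. Even your original may make too much.
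2. Check for readthrough, the next likeliest cause, if bjaR points toward the reporter. Make a version with an inactivating in-frame deletion in bjaR, keeping the strong promoter. If background falls, BjaR is responsible. If it stays high, add a strong double terminator between the cassettes.
3. Run full dose responses beside the original, comparing blank-subtracted signal per OD at matched density in exponential growth. A 15% OD drop alone won't explain losing a third of your signal. Less BjaR raises the EC50, so stop weakening when fold induction stops improving or your working dose is no longer ten to twenty times the EC50. Include reporter-free cells, since near-zero backgrounds inflate ratios.
4. If you still need more signal, keep the best receptor level and strengthen the reporter's RBS. This usually raises background too, so judge both brightness and fold induction.

If growth or leak remains poor, move bjaR to a compatible p15A or pSC101 plasmid and retune its RBS. Keep using the original meanwhile, and start rebuilds from sequenced stocks, since burdensome constructs quickly select for mutants.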